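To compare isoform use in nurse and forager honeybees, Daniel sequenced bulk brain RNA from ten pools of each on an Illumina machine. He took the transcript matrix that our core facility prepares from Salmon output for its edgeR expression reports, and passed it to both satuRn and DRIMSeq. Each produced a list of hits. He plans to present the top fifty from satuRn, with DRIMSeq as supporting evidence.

First ask the facility how that matrix was made. For edgeR, each transcript's counts may well have been divided by its quantification overdispersion, which offsets noise from ambiguous reads. That helps usage tests in edgeR, limma and gene-level DEXSeq, but it lets more false discoveries into satuRn's leading results. Unequal divisors alter both a transcript's share and its gene total, although that explanation is untested.

Daniel should import the original files with catchSalmon and give satuRn the untouched `catch$counts`. Ten replicates make satuRn usable, whereas three to five would yield little. DRIMSeq is weak support, because it overcalls with or without division.

For his main list, I recommend `catch$counts / catch$annotation$Overdispersion` in a DGEList with gene identifiers, followed by filterByExpr, normLibSizes, glmQLFit, diffSplice and topSplice in edgeR 4.6 or above.

Reports from other groups are mixed, and the cost to satuRn in bees is unknown. He should compare its top fifty under both inputs, and check that the diffSplice P-value histogram is flat away from zero.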